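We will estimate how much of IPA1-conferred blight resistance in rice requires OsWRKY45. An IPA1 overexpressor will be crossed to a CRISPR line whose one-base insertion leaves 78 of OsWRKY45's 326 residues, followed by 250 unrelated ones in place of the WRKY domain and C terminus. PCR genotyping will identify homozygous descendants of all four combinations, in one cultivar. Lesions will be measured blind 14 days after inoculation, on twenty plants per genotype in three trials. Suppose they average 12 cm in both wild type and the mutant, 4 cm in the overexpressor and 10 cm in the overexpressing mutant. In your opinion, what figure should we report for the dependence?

Let's put the four means on the board and compare each overexpressor with its own background. With OsWRKY45 intact, IPA1 shortens lesions from 12 to 4 cm, a gain of 8 cm. In the mutant, it shortens them from 12 to 10 cm, a gain of 2 cm. We have lost 6 of the 8 cm.

Before attributing that loss, we should ask whether the allele behaves as a null. The frameshift leaves a reading frame of nearly normal length, so the transcript may escape nonsense-mediated decay and make a protein with 250 foreign residues. IPA1 overexpression could even increase its production. However, it has no WRKY domain or C-terminal activation region, so retained function is very unlikely. To inflate our estimate, it would have to interfere with other defence routes strongly enough to add centimetres of lesion. The mutant alone matches wild type, which argues against general harm, and we have no particular reason to expect interference only in the overexpressor. A second allele would check this, but loss of function is much the likeliest explanation.

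We should also ask whether 12 cm is a ceiling that hides extra susceptibility in the mutant. Rice leaves are ordinarily much longer than that, so lesions should have room to grow, and the equal baselines are credible.

Finally, the scale matters a little. In proportional terms, IPA1 cuts lesions by 67% with OsWRKY45 and by 17% without it, which again means three quarters is lost. A logarithmic scale gives about 83%, so we should name our scale, but the interpretation is the same.

We should report that about 75% of the lesion reduction conferred by IPA1 overexpression requires OsWRKY45 under these conditions, with a confidence interval from the genotype interaction across trials. The remaining 2 cm, or about 25%, persists without it.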